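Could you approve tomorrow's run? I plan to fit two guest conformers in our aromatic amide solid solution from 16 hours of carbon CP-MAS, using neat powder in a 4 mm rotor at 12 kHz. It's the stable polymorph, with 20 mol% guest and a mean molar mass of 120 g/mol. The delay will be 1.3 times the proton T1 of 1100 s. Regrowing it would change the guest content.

Your delay is correctly chosen, but it leaves very few repeats for a demanding fit. Whenever recovery consumes the session, small overlapping signals stay too noisy to separate. You'd get forty scans where you may need tens of thousands, and two conformers could easily pass for one.

Please prepare the sample differently first. Dry milling with copper(II) chloride can cut T1 to about 1 s in a solid of this kind and keep the polymorph, probably because spin diffusion spreads the copper's effect through the crystals. Nothing needs dissolving.

Save some powder, and mill the rest with anhydrous CuCl2 at 1.8 mg per 100 mg (1.6 mol%), for 30 minutes at 30 Hz. Confirm that the diffraction pattern is unchanged, and plan an independent check of the populations, which that pattern can't guarantee. Then remeasure T1 and apply your factor of 1.3 to the new value.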